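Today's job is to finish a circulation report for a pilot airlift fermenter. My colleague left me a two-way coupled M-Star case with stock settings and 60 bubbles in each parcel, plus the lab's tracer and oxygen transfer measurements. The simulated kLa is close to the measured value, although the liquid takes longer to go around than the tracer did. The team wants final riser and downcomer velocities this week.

The natural first move is to shrink the parcels, but even ten bubbles apiece would cost me about a third of the velocity. M-Star has by default scaled parcel force with the square root of bubble count, so sixty push like eight and circulation roughly halves. Bubbles then linger, which keeps kLa plausible.

Instead, I will check the third-law coupling exponent and set it to 1, making force proportional to count. I will verify velocity against individual tracking and the tracer, and watch for surface instability, though that mainly threatens industrial-scale runs.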